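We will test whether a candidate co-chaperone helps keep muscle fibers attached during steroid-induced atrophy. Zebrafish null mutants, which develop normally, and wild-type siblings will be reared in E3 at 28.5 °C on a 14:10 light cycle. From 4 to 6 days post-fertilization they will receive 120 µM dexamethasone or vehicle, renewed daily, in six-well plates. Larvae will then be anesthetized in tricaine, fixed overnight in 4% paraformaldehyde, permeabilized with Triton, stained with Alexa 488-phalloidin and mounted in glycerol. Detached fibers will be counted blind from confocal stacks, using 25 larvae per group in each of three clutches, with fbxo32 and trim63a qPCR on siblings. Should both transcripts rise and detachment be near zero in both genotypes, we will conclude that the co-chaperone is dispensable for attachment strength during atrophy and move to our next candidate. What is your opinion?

A fiber detaches when the force on its ends exceeds what the junction can bear, so I first ask what pulls on these fibers. Larvae resting in six-well plates swim in brief, intermittent bouts, and nothing in the protocol demands sustained, forceful contraction. Dexamethasone may lower the load further, because atrophying fibers generate less force and treated larvae may move less. Tricaine then silences the muscle before fixation. A substantially weakened attachment could pass through all of this intact.

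Normal development of the mutants does not remove that worry, since it only shows that their junctions tolerate ordinary use. Rising fbxo32 and trim63a would support activation of the atrophy program, but would say nothing about mechanical demand. Near-zero counts in both genotypes could therefore mean either equal strength or that neither group approached its breaking point.

I also wonder whether the processing could conceal damage. Paraformaldehyde preserves the actin that phalloidin binds, and Triton does not remove fixed fibers. Penetration can be uneven at six days, but poorly stained deep muscle would be apparent in the stacks. Glycerol may cause slight shrinkage, which is unlikely to erase a retracted fiber. The steroid dose is high, yet daily renewal, vehicle groups and the transcript measurements reasonably cover delivery. I would leave those steps alone, including the tricaine, which helps prevent damage from struggling during fixation.

I am quite confident that the proposed conclusion risks discarding a real contributor to attachment strength. I would make one change, adding a standardized mechanical challenge at six days, before anesthesia, to both genotypes with and without steroid. Electrically evoked contractions would suit this because they do not depend on willingness to swim, and I would set the intensity to produce a low but measurable detachment rate in treated wild types. If mutants still match their siblings under that load, moving on is reasonable. Without it, I would conclude only that the co-chaperone appears unnecessary for attachment during routine swimming.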